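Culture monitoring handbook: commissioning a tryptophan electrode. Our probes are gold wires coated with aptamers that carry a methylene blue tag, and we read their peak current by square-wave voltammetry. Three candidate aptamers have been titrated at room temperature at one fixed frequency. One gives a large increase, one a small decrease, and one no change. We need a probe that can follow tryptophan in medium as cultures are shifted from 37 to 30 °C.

Keep all three candidates until they have been compared at several controlled temperatures. The current changes because binding rearranges the DNA and its tag. Temperature alters the unbound shapes, so the same binding event may raise the current, lower it or leave it unchanged. A room temperature screen can discard the best probe or supply a backward calibration.

1. Make at least three electrodes per aptamer, plus tagged nonspecific DNA controls. Match loading and use tryptophan-free medium, so that differences reflect the aptamers.
2. Test at 21, 25, 30, 35 and 37 °C, measuring temperature in the cell. This links the bench results to the working range. Keep the frequency fixed, because it can also change the signal's direction.
3. Repeat blank scans at each temperature until the peak current I₀ is steady. Warming affects electron transfer even without ligand, so each temperature needs its own blank.
4. Add tryptophan in ascending concentrations, waiting 15 minutes each time. Record R = I − I₀ with its sign, since absolute values conceal reversals.
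5. Fit R = Rmax·c/(KD + c) wherever the response clearly exceeds controls, with c the free concentration. Treat KD as apparent, because tethering can weaken candidates unequally.
6. Tabulate the direction for every aptamer and temperature, and fill in temperatures around any null or reversal. Opposite signs at neighboring settings imply a blind spot between them.
7. Run calorimetry at a null. Continued binding suggests that the aptamer changes shape too little to report it, which circular dichroism with and without tryptophan can check.
8. Adopt a probe that responds strongly in one direction from 30 to 37 °C, and use the calibration matching the culture temperature. If none qualifies, measure in a thermostatted side cell away from the null.

The evidence for such silent windows comes from two cortisol aptamers on transistors. Your electrodes may behave differently, so rely on your own table.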